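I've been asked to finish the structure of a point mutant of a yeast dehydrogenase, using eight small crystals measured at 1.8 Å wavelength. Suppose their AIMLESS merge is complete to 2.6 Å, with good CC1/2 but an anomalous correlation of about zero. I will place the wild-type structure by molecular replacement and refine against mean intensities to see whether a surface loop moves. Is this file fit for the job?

That zero would worry me if I needed sulfur phases. In weak multi-crystal Ric-8A data, routine AIMLESS merging loses anomalous signal that phenix.scale_and_merge retains, so I would re-merge before blaming the crystals. But my phases will come from the wild-type model, and my refinement uses mean intensities. Bijvoet differences enter neither step, so it doesn't matter whether they were lost or never measurable. Completeness and CC1/2 are the relevant statistics, and both would be good. I'll keep the AIMLESS file, run molecular replacement, refine, and inspect the loop.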